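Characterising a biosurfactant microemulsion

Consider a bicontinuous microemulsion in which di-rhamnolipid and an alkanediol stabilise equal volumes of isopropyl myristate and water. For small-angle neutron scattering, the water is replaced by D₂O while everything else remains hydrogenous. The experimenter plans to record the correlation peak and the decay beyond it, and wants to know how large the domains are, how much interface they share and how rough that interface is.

The two regions of the curve deserve different levels of trust. With this surfactant, a Porod fit can be excellent yet return half or less of the roughness usual for ethoxylates, together with an area roughly 10–50% high for the domain size. Scattering from the bulky hydrated headgroups is one possible explanation.

Begin by fitting the peak alone with the Teubner–Strey model. This yields the period d, twice the domain size, and the correlation length ξ. Correct strongly scattering samples for multiple scattering, which lowers ξ.

Next inspect the tail. Without salt at pH 8, a broad shoulder replaces the Porod region, and neither roughness nor area should be quoted. Otherwise, fit Kq⁻⁴exp(−q²t²) to the background-subtracted intensity to obtain the roughness t. The area per volume is S/V = πφ(1−φ)K/Q, with Q the invariant and φ the oil share of the oil-plus-water volume. Compare it with the rough estimate 14φ(1−φ)/d. An excess outside fit and background uncertainty reveals the discrepancy without settling which value is correct.

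Report t and S/V as apparent, and describe the structure through d and ξ.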